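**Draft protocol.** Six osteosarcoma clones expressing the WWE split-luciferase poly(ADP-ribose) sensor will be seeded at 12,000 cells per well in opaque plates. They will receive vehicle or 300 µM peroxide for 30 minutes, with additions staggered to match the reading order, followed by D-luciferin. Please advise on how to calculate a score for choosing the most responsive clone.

**Comments.** Unequal exposure across the plate is the obvious concern, but staggering takes care of it.

Less obviously, the stimulus and the detection chemistry share a compartment. Wherever that happens, the stimulus may weaken detection and pass for a biological decrease. In worms, the sulfide donor GYY4137 can quench a superoxide dye on the same plate, by unknown chemistry, so that superoxide seems to vanish. Here peroxide meets luciferase, and any score would understate the response and could reject your best clone.

This sensor's 30-minute response grows from roughly 12.5 to 50 µM, then is suppressed, probably because oxidation interferes with light production. Settle the dose before scoring:

1. Run doubling doses from about 3 to 200 µM, with eight wells each.
2. Include a matched line with the nonbinding WWE mutation R163A.
3. After 30 minutes, change to medium with 150 µg/mL D-luciferin and read four minutes later.
4. Divide each line's treated mean by its vehicle mean.
5. Rank clones at a dose where their curves are still rising and the mutant is flat, probably 25 µM.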